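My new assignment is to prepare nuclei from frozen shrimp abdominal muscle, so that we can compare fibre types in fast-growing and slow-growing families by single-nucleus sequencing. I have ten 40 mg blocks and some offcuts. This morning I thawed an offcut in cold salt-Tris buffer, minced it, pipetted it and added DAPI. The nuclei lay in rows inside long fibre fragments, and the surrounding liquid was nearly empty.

The choice of buffer depends on whether anything still needs lysing. With frozen hepatopancreas I would drop the detergent, because thawing alone releases those nuclei and Tween can then wreck them. My slide shows that this muscle holds on to its nuclei even after thawing, cutting and pipetting. They are still enclosed, so I'll use the ordinary detergent preparation.

I'll put each block into 1 mL of ice-cold salt-Tris with 0.03% Tween-20 and chop for five to ten minutes. Then I'll strain out the fibre debris, dilute with wash buffer containing RNase inhibitor, and centrifuge for five minutes at 500 g and 4°C. The pellet will go into fresh wash for counting.

Before touching the ten blocks, I'll run another offcut and look at it after five and ten minutes. I'll take the shorter time if it gives enough free nuclei with unbroken outlines. Both families will get identical handling, so that extraction differences don't pass for differences in fibre composition.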